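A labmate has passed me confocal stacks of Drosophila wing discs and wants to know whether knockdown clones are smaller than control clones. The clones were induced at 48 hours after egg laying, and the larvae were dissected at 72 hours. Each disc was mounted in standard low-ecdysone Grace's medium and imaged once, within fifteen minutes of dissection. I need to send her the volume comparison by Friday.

Clone volume reflects the conditions in which the tissue did its growing. When discs this young spend many hours in low-ecdysone medium, they can slow down while still looking fine, possibly through extracellular adenosine. For a long movie, I would want adenosine deaminase at about 8.3 ng/ml, checked against vehicle, before believing any plateau.

These discs, though, were outside the animal for a quarter of an hour at most. Their clones had spent a whole day growing inside larvae, with normal adenosine clearance. With doubling times of many hours, even a complete halt on the slide would barely change the volumes. The medium is fine as it is, and there is no reason to repeat anything.

I'll do the ordinary analysis. I will segment the clones in three dimensions, because the epithelium is thick and curved, using the same settings for both genotypes. Then I'll summarize log volumes within each disc and compare the groups with larvae as the independent replicates. She can read any difference as one that arose in the animal.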